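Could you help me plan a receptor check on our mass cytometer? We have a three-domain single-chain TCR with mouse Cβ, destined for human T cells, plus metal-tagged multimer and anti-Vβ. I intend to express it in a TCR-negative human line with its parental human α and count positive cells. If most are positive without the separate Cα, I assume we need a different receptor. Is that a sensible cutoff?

Most people would begin with that two-chain sample, but it only establishes that pairing is possible. In TCR-negative cells, a lone α can carry this design to the surface, while full-length human β can take most of that pairing away. This happens in the cells, so changing the detector does not remove it. Staining can fall about fivefold, though you should measure the size on your own instrument.

1. Introduce a silencing point mutation into CDR3α. Check that the mutant with Cα is Vβ-positive and multimer-negative. An intact receptor could bind by borrowing Cα, whereas rescue of this mutant by parental α indicates Vα replacement.

2. Prepare the mutant alone, with Cα, with parental α, and with parental α plus a full-length human β. Choose a β from another Vβ family so that your antibody ignores it. Keep the α dose equal in the last two samples, as this is the central comparison.

3. Add intact receptor plus Cα, with and without an unrelated α, to learn how much intended binding survives.

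4. Stain the surface for Vβ and multimer, and compare intensities as well as percentages. If parental α gives no rescue, examine other α chains using Vβ, since they behave very differently.

5. Move to primary T cells with mutant plus parental α, using mutant plus Cα as background. Measure multimer binding and function against both pulsed peptide and processed antigen. Use 10^−6 M peptide for proliferation. Endogenous β probably competes, but overexpressed parental α can still yield functional hybrids even after a clean cell-line result. This test will not reveal new specificities.

Drop your proposed cutoff. Retain the receptor if β removes the restored binding, and let the primary cells decide whether it advances. If hybrids persist, try a disulfide from Vα to the linker's C-terminal end and repeat the tests before replacing it.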